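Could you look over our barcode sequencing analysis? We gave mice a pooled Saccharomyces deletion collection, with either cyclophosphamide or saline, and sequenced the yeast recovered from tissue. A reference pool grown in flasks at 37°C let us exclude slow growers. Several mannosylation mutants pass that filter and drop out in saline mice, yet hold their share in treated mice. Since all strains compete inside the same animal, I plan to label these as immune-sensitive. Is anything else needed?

Yes, because cooling can selectively rescue strains even within one animal. Mice approach 38°C nightly, where mutants passing your 37°C filter may fail, and cyclophosphamide can cool them by roughly 1°C.

Regrow the pool at probe-verified 36, 37, 38 and 39°C, calculate each barcode's fitness relative to wild type, and confirm hits on agar. Record both groups' core temperatures around the clock. For hits that are less fit at saline-group temperatures, retest with treated mice warmed to match. Rescue that vanishes points to cooling. That mechanism rests on sparse evidence, so test it before assigning either label.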